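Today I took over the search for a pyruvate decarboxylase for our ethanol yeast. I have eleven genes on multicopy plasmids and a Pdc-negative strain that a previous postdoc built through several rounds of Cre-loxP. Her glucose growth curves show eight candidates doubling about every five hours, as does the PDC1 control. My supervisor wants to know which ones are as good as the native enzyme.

Five hours is slow for yeast with PDC1 restored. A background defect could be capping everything, so matching that control proves little. First I will grow the wild-type parent, empty-vector host and PDC1 rescue in the same medium, fit exponential slopes of ln(OD) against time, and calculate µ(rescue)/µ(wild type). Plasmid burden could explain a modest gap. If rescue falls far short, I will use Cas9 in a healthy parent to delete PDC5, PDC6 and finally PDC1, maintaining it on ethanol and glycerol. Then I will recheck recovery and rerun all eleven.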